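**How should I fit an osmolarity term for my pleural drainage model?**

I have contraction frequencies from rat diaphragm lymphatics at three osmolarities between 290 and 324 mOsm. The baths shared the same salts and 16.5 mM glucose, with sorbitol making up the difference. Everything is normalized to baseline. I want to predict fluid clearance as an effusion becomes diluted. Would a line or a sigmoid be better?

Neither fit can separate osmolarity from sorbitol dose, so your model would probably exaggerate osmotic sensitivity. Swapping glucose for sorbitol can cut frequency by up to about half with osmolarity unchanged, and normalization leaves that dose effect in.

Remeasure before fitting. High glucose can depress pumping too, so check your level against about 5 mM and equilibrate in a non-suppressive, glucose-only bath. Then vary mannitol over 16.5 mM glucose, after confirming that the iso-osmotic swap preserves frequency. Finish within about 20 minutes of first mannitol contact, baseline included, and fit those acute responses.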